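Read hastily, a yeast colony that fails on a selective plate has failed to rebuild its broken nutritional gene. My reading says otherwise: mutant colonies can carry the correctly repaired sequence and still not grow. Nobody knows why, but counting plates then underestimates that kind of repair.

Plant virus surveys have a similar gap. Sequencing the small RNAs that plants make from viruses can return a negative for a pool in which most plants are infected, possibly because the host's response is weak. Both methods rely on a later event that need not follow the one being studied.

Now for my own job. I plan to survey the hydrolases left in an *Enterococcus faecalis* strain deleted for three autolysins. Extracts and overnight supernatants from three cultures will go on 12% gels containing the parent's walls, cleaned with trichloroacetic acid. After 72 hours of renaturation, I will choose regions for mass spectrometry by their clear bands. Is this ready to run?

My selection also rests on a later event, so it will discard anything that stops short of it. Bond cleavage is my repair or infection, and disappearance of wall is my growth or small RNA. The parent's many cross-links probably keep a lightly cut network in place, which would leave my list too short. The mechanisms differ, and neither parallel could tell me that acid cleaning is a further risk: one enterococcal muramidase is inactive on stripped walls in suspension.

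So I must change the gels first. That muramidase, invisible on parental walls, gives a band on autoclaved cells with fewer cross-links. I will use Δ*ponA* Δ*pbpF* Δ*pbpZ* in our own background, since switching strains can cost sensitivity. I will harvest near OD600 0.3, wash, autoclave and cast at 0.2%, with matching parental gels. Because stripping helps some other enzymes, I will acid-treat half of each batch and leave half untreated.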